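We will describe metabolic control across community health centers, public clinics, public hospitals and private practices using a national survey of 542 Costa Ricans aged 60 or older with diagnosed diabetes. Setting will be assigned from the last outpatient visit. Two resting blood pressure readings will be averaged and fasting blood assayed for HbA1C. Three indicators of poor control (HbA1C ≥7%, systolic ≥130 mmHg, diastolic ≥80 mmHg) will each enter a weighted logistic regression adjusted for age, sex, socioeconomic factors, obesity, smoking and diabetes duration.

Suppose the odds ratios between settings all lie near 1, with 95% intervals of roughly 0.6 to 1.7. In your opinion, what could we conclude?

The design compares the odds of exceeding three clinical targets among older people with diabetes, according to where they were last seen. Averaging two pressure readings, measuring HbA1C directly and adjusting for the main patient characteristics all suit that descriptive aim.

One might ask whether the targets are too strict, since frail older patients are often allowed an HbA1C nearer 8% and somewhat higher blood pressure. Strict cutoffs do raise the proportion labeled poorly controlled, but the same cutoffs apply in every setting, and age is in the model. To erase a general difference in control, they would have to put nearly everyone on the same side of the line. These values fall well within the usual range for treated older patients, so a setting with appreciably higher HbA1C or pressure should also have more people above them. Intervals of the stated width also suggest reasonable numbers on both sides, since an almost universal outcome would give much wider ones in a sample of this size. The thresholds are therefore adequate for the comparison.

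The intervals determine how strongly the result can be worded. They are compatible with odds about 40% lower or 70% higher in one setting than another. As a rough illustration, if half the patients in the reference setting missed a target, the proportion in another could plausibly lie between 38% and 63%. That is about the precision to be expected from 542 people divided among four groups.

We could conclude that, after adjustment, there is no evidence that glycemic, systolic or diastolic control differs by care setting among older Costa Ricans with diagnosed diabetes. Large differences, such as a doubling or halving of the odds, are unlikely, while modest ones remain possible, so the settings should be described as showing no detectable difference rather than as equivalent.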